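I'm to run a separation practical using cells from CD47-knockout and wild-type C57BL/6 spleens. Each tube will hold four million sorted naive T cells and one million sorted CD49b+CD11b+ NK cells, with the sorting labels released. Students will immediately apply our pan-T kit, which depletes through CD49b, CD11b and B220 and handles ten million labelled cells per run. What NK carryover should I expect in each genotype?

Overloading is the obvious worry, but the input is well below capacity. The other question is whether removal reaches every subtype, since any that is skipped stays in the product and gets counted as something else.

With whole spleen, that would matter. Immature NK cells lack all three targets, are more numerous in CD47 knockouts, and go on to divide in anti-CD3/CD28 cultures. I'd want CD3, CD4, CD8 and NK1.1 stains at isolation and readout.

But that escape requires NK cells with nothing for the cocktail to bind. Those in my tubes will have been chosen for carrying two of its targets, and will have no time to change. I expect efficient removal and little carryover in either genotype, so I'll have the students follow the ordinary kit instructions.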